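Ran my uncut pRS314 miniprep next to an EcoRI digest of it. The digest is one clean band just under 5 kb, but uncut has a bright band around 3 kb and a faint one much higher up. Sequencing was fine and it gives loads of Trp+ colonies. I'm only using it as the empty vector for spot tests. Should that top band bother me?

No, that's what a normal miniprep looks like. The faint top band is almost certainly nicked circular plasmid, or possibly a little dimer. Both run slowly, while the compact supercoiled form runs ahead of its true size, which explains your bright band near 3 kb. A linear ladder can't size any of these circular forms.

Your digest settles it. EcoRI cuts pRS314 once, so all those forms collapse into the same linear molecule of about 4.8 kb, just as you saw. With good sequence and plenty of Trp+ colonies, there's no reason to reprep or gel-purify it.

Go ahead with the spot tests. Take two or three independent transformants, grow them in SC-Trp to maintain the plasmid, and match their ODs to your test strains. Spot the empty vector control on the same plate as the constructs, since plate-to-plate differences can look like a mild phenotype.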